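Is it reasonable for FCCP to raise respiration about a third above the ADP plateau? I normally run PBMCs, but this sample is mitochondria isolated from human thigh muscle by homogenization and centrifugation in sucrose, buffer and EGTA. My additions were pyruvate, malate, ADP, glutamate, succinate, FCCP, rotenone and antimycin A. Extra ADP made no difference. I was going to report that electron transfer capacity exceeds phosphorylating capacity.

Subtract the residual rate after antimycin A from both plateaus, and report the excess as you intended. In digitonin-treated PBMCs, where healthy cells should give nearly equal rates, such a gap would suggest that too little detergent had left some cells closed to ADP. You would then compare doses in complete runs. Your mechanically isolated mitochondria have no plasma membrane in the way and received no digitonin, and ADP was saturating. Phosphorylation can truly limit respiration in human muscle, so the usual interpretation stands.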